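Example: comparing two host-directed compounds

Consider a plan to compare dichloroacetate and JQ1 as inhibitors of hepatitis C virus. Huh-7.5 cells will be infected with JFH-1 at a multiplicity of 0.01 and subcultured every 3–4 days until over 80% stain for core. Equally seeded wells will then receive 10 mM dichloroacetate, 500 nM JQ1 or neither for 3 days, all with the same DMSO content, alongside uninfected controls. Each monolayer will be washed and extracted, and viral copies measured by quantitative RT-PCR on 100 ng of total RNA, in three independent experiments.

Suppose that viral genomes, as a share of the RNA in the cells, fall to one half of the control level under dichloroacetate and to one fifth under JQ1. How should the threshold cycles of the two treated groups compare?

Let's follow an infected cell. It has been through several passages while the virus spread, and it now carries established replication complexes. We reseed it, it attaches, and for three days it lives with either dichloroacetate, which pushes pyruvate into mitochondrial oxidation, or JQ1, which displaces BET proteins from chromatin. It may divide more slowly or become stressed. At harvest we wash away free virus and detached cells, then lyse it promptly, leaving little time for its RNA to change.

Could we simply be harming that cell? At these doses some growth inhibition is plausible, and a sick cell may support less replication. But we load 100 ng of RNA from every well, so having fewer cells does not itself put less template in the reaction. We have also been given the falls as shares of cellular RNA, which is exactly what this loading measures. Toxicity could help explain why those shares fell, and we would want viability data before calling either drug selective, but it does not alter the cycles they produce. It would have to leave us short of 100 ng or with badly degraded RNA, and neither is likely from a washed, surviving monolayer.

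So we can do the arithmetic directly. With near doubling each cycle, half the template delays the threshold by 1 cycle, and one fifth delays it by log2(5), or about 2.3 cycles. The JQ1 samples contain 2.5-fold fewer viral genomes per reaction, so their threshold cycle should be about 1.3 cycles higher than that of the dichloroacetate samples. If the control crossed at 20, we would expect about 21.0 for dichloroacetate and 22.3 for JQ1.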